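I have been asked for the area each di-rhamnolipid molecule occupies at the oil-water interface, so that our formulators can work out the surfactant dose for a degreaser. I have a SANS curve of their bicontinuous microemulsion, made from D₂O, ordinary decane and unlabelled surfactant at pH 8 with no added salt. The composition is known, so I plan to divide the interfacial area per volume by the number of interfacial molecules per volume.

Bulky, charged sugar heads without salt may add high-q scattering, inflating Porod S/V and making us underdose. I'll fix the background, subtract it, fit I = Kq⁻⁴exp(−q²t²), and see whether q⁴exp(q²t²)I levels off. A persistent shoulder means I withhold roughness t and the fitted area. I'll also compare S/V with 14φ(1−φ)/d, using oil fraction φ of oil plus water and peak-derived period d. An excess suggests inflation. Even with a plateau, my molecular area is only apparent. Without one, I can offer just that geometric estimate, labelled model-dependent.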